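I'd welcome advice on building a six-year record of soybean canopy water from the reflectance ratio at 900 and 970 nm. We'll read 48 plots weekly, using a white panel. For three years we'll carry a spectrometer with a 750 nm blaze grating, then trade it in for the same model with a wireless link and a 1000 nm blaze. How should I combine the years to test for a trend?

Notice that each half of your record has its own measuring device. However many readings you take, whatever that device adds to them all goes uncounted in their spread. Perception researchers face something similar with directed tests of attention to wholes or details. Scores hold together within a visit but shift by the next, probably because the person's temporary condition affects every trial.

Your record amounts to two long visits. A step at the trade-in could be fitted as a convincing trend, or could cancel a real one. This is only a suspicion for your ratio in soybean, since the modest evidence concerns a related index in wheat and gives no direction.

The point to plan around is that different mirrors or gratings can offset 970 nm indices, even within one model and after white referencing. Keep the old unit until the new one arrives, and read the same plots simultaneously across your full moisture range, with identical height, view, panel and smoothing. Graph old minus new against each pair's mean. If the bias is negligible, join the records directly. Otherwise, add the mean difference to the new values, or use Deming regression if the graph slopes. Confirm the correction on plots from another day, and carry its uncertainty into the trend test.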